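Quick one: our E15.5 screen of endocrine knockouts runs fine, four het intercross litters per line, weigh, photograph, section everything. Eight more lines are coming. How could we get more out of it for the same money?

I'd stop sectioning everything and spend the savings on endocrine readouts. Keep weighing, photographing and fixing every fetus, but initially cut only about three nulls and three wild-type littermates of each sex per line, spread across litters. Four litters give only about eight nulls, so take what the sex ratio allows. Hets are half your material and can wait in 70% ethanol or wax until a null shows something.

At dissection, add placental weight, crown-rump length and resorption counts, and add a sex PCR to the genotyping. Freeze a piece of liver and half of each placenta, so that a hit can go straight to qPCR without more breeding. Score the pituitary, thyroid, adrenals, pancreas and gonads blind against a fixed checklist, keeping spare slides for immunostaining.

The main blind spot is age, because fetal thyroid and adrenal hormone output is only getting going at E15.5. For genes expected to affect hormone production or response, I'd collect the four litters at E18.5 instead, keeping E15.5 for early organ formation or suspected lethality. Splitting four litters between ages leaves too few nulls at either.

Finally, analyze weights with litter in the model. Genes acting in the mother, uterus or placenta may shift the whole litter, which littermate comparisons miss. For those lines, share a few concurrent litters from wild-type pairs, matched for age, parity and background, as a separate reference. That will catch only large shifts. You can compare wild-type weights across the finished lines now for nothing, to see whether any line stands out.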